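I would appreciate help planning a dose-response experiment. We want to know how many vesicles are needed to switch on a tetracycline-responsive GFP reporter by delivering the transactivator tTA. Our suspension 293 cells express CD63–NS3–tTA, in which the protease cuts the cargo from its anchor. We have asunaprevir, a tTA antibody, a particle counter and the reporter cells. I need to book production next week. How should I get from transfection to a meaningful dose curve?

Most people would first add asunaprevir to protect the fusion during sorting, then wash and warm the vesicles to release the cargo. That leaves nearly all of it anchored, and up to 72 hours of warming adds no appreciable release. A flat dose curve could then simply mean that your tTA was never free to enter the nucleus.

The decisive change is to produce without the drug. NS3 appears to act slowly enough to permit both packaging and release before isolation.

1. Transfect the cells and maintain them at 37°C in serum-free medium with no asunaprevir.
2. Include a small culture with 3 µM asunaprevir as a fusion reference, and one with unanchored tTA, which should load negligibly.
3. At 48 hours, carry out differential centrifugation, iodixanol flotation and a PBS wash at 4°C. Count the particles and proceed directly, or store aliquots at −80°C.
4. Probe cell lysates and vesicles for tTA. Free protein runs at its own mass plus residual tags, with the fusion roughly 60 kDa above it.
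5. Calculate cleaved fraction = free/(free + fusion). Also record free signal per particle, since early cutting can give a high fraction in poorly loaded vesicles.
6. Establish that free tTA is enclosed by showing that proteinase K destroys it only with detergent.
7. If little is free, revise the production conditions or linker. A DnaB mini-intein modified for C-terminal cleavage may load more, although it also stops cutting after isolation.
8. Apply a vesicle dilution series with and without an endosomal escape enhancer, including enhancer-only wells. Activity may be undetectable without one. About 50 µM chloroquine is a starting point drawn from intein-loaded vesicles, and you must titrate its toxicity.
9. Plot GFP response against both particle number and free tTA supplied.

The loading guidance rests on Cre blots from one producer line and gives no pass mark for cleavage. Check your own drug-free and inhibited lanes before committing to the dose series.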